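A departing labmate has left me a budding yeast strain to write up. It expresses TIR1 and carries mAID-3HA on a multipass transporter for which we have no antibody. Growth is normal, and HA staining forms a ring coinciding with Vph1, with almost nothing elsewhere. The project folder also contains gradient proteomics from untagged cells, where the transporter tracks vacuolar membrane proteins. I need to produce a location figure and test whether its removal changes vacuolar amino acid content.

Can I believe the ring? I would hesitate if this fusion were my sole witness, because a degron can trap a transporter partway through the secretory system while the culture looks fine. In that situation I would build a matched strain with just a short epitope. Here, though, the gradients place the untagged protein in the vacuolar membrane, exactly where the fusion appears. This strain can do both jobs.

For the figure, I will photograph untreated cells stained for HA and Vph1 at several budding stages, with the parent as a background control. I will report the proportion of HA signal within the vacuolar mask and show the gradient profile next to it.

Next I will blot an auxin time course and pick the earliest point with near-complete loss. I will measure vacuolar amino acids in tagged and parental cultures, each with and without auxin, to separate depletion from effects of the tag or compound. If the pools change, I will confirm by degron-free rescue and an independent knockdown. I can start the cultures tonight.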